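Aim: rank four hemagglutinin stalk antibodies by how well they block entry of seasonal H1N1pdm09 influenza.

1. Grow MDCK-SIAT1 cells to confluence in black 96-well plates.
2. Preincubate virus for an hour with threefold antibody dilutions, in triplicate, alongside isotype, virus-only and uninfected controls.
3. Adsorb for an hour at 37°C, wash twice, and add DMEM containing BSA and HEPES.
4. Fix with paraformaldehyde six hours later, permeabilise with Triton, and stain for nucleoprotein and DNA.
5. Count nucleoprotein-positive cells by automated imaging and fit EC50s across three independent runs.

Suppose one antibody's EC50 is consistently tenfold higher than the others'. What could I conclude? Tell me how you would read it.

Let's imagine the tenfold gap misled us even though the isotype, virus-only and uninfected wells all behaved. We would need something that penalises one antibody for reasons unrelated to entry.

The medium contains no trypsin, which matters because this virus needs cleaved hemagglutinin to fuse. However, a normally prepared infectious stock is already cleaved, and positive virus-only wells would confirm that it can enter. Leaving trypsin out and fixing at six hours keeps us essentially to one round of infection, so differences in blocking release or spread should barely affect the count.

Next, could washing remove an antibody before it acts? Stalk antibodies mainly prevent fusion in the endosome, so they have to travel in with the virion. We give them an hour to bind and keep them present for another hour at 37°C, when much of the uptake happens. One that lets go quickly, or at endosomal pH, could score poorly, but that is largely a real weakness in blocking entry.

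Could the readout deceive us? Virions stalled in endosomes still contain nucleoprotein, but their faint specks should be easy to distinguish from nuclei filled with newly made protein. Stalk antibodies also shouldn't mask nucleoprotein from the stain, and the DNA channel would reveal cell loss.

That leaves how far the result reaches. These antibodies can also hinder cleavage of new hemagglutinin, impede release and recruit immune cells through their Fc regions. We aren't measuring those activities, so the order could differ in an animal, but that doesn't undermine a ranking for entry.

I would go ahead as planned. Given well-defined curves, I would be fairly confident that this antibody is about tenfold less potent at blocking entry of this virus into these cells. The remaining risk lies in stretching that to mean weaker binding or poorer protection, since the assay establishes neither.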